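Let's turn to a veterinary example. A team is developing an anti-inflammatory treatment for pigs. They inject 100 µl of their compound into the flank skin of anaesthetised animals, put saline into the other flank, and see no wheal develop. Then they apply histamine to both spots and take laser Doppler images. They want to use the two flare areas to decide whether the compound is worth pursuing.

What was the blood flow doing before the histamine arrived? They can't tell by looking. In a human forearm, that much saline can give around three square centimetres of flare with no itch or wheal, and a milligram of furosemide roughly doubles it. If this compound also causes flare, that could conceal real inhibition, and they might discard something useful.

So you give each pig two more sites, compound only and saline only. Scan about twenty-five square centimetres before injecting, each minute for ten minutes, and whenever you scan the histamine sites. Keep the connected pixels more than two standard deviations above that site's baseline mean, and convert them to area.

Now you have two gaps between compound and saline, one with histamine and one without. Subtract the second from the first. A negative answer suggests inhibition, though overlapping flares can also add up to less than their sum.

And don't borrow the human numbers. They're loosely established, results vary among labs, and you have to measure this compound in pig skin yourself.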